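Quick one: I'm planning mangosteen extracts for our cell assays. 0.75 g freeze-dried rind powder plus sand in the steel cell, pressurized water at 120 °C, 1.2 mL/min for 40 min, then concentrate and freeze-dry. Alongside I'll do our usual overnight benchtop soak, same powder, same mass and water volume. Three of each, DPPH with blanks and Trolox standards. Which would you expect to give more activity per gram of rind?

Let's start with what pressurized water extraction relies on. It suits dried plant material that stays permeable and whose antioxidants dissolve in hot water and survive a brief stay there. Mangosteen rind fits well, being rich in procyanidins and other polar phenolics. Heat speeds diffusion and loosens tannins from the cell walls, while flow keeps supplying fresh solvent. The rind's pectin can swell, but we have sand to keep the bed open.

Could we cook away the advantage? We pass 48 mL through a small bed, so dissolved compounds probably stay hot for only a few minutes, with little oxygen. We may lose some anthocyanins, but they contribute little of the total activity, and procyanidins that epimerise or split mostly still scavenge DPPH. If heat roughly doubles recovery, we would have to destroy half the activity just to tie with the soak, which is unlikely at 120 °C.

So we should expect more activity per gram of rind from the pressurized extraction. We get that figure by multiplying Trolox equivalents per gram of dried extract by the extract yield, since extra pectin could make the hot extract look less impressive per milligram.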